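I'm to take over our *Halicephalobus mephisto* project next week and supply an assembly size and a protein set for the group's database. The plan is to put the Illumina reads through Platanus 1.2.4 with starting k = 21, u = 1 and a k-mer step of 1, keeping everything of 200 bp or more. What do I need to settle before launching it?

A quick run would give me a size about 50% too high and a protein set padded with duplicates, while omitting up to about a tenth of the genome. A step of 1 shatters this worm's assembly under those settings. Most of the padding is shorter than 1 kb, which makes a stricter cutoff tempting, but then I'd be undersized and throwing away real genes.

The change that matters most is the step, since values from 2 to 30 give contiguous assemblies here. I'll run 3, 7 and 15.

For each, I'll record how much of the length at 200 bp survives at 1 kb. I also need SNPs per base, from BWA-MEM alignments and BCFtools calls, alongside GenomeScope's raw-read estimate, which should be near 1%. Heavy shrinkage with far too few SNPs means another assembly run. Alleles landing on separate contigs might explain a low rate, but that is unproven, so I won't purge contigs on that basis.

The database will get a run that holds its length and roughly agrees with GenomeScope.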